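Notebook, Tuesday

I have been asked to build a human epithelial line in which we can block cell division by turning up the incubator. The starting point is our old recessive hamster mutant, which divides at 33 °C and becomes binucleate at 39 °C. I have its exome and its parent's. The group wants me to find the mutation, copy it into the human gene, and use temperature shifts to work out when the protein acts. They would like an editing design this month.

The timing experiment assumes that warming switches a protein off. But the protein could be missing all along, with warming creating the need for it. If I search only for unstable essential proteins, I could spend months copying a passenger mutation. I need both the gene and the mechanism before I design an edit.

First I'll stain tubulin, actin and DNA after a day at either temperature, to see where division goes wrong. Then I'll pull out mutant-specific homozygous and hemizygous calls. Stops, frameshifts and canonical splice changes at any position stay in, together with missense changes and in-frame indels.

I'll order these by their connection to the stage that fails, allowing related processes too. If the pictures prove vague, I'll lean less on annotation. A hit in an independent mutant would move a gene up. A paralog wouldn't move it down, and neither would a missense protein with ordinary levels, location or activity.

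My cDNA panel needs conserved missense candidates in essential genes, plus truncated or badly damaged candidates chosen without regard to essentiality. Being optional at 37 °C doesn't make a gene optional at 39 °C. The best cellular matches go first, and the two groups share the other slots.

I'll believe a candidate when its normal cDNA repairs growth and morphology and its mutant cDNA doesn't. Next I'll blot for the protein at 33 °C, recover knockouts of the hamster parent at that temperature, and test them at 33, 37 and 39 °C with and without re-expression.

If the knockout is heat sensitive and rescuable, the human design becomes a deletion, and I must tell the group that shifts won't time the protein's inactivation. If the evidence favors a heat-labile protein, copying the allele is reasonable. There is too little precedent to give odds, and human epithelium may have another threshold, so I'll pilot either edit across several temperatures.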